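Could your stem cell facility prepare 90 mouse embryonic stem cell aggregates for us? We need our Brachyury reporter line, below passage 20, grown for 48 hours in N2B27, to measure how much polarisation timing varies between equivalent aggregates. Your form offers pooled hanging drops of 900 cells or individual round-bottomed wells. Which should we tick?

When variability is the measurement, any spread introduced during preparation becomes part of the answer. A format known for uniform products can be trusted for that only in the medium where it has been checked.

Our drops give one aggregate each in serum with LIF. In N2B27, drops of that cell number typically give several, large and small together, and pooling also lets them fuse. You might then interpret the effects of size as intrinsic variation in timing. In round-bottomed wells, cells in N2B27 gather into one aggregate.

Please tick wells. We suggest a first non-adherent 96-well plate spanning 200–800 cells per well, with 300 as the likely working number. For the main batch, we'll confirm single aggregates at 48 hours and hand them over in their wells, where they should stay while you apply your signal from 48 to 72 hours.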